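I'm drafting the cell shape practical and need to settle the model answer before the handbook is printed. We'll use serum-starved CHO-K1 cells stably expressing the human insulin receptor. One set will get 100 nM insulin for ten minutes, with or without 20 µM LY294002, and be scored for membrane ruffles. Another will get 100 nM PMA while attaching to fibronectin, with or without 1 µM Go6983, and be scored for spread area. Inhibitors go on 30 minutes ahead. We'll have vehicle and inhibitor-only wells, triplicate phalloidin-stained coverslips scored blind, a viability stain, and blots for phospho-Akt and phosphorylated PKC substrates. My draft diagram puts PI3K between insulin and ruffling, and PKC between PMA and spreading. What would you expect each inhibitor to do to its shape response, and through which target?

With extra insulin receptor and a quiet, serum-starved background, your cells should ruffle clearly within ten minutes. The receptor recruits PI3K through IRS proteins, and the resulting PIP3 helps activate Rac and drive actin assembly at the edge. At 100 nM, insulin may also engage IGF-1 receptors, but those feed into PI3K too, so your arrow would be unchanged.

LY294002 at 20 µM should suppress that pathway well. It also inhibits mTOR and CK2, but loss of PIP3 is much the most direct explanation for losing such a rapid actin response. The phospho-Akt blot will show whether the pathway was inhibited, although it cannot by itself prove selectivity.

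PMA mimics diacylglycerol and can bind proteins other than PKC, including RasGRPs and chimaerins, so some of its effects can survive a PKC inhibitor. However, CHO cells attach to fibronectin mainly through integrin α5β1, and PKC activation promotes this kind of spreading. Go6983 at 1 µM covers both the conventional and novel isoforms that PMA activates, so I see little reason to expect a bypass. Downregulation of PKC by PMA generally takes hours and is unlikely to matter during initial attachment. Fibronectin supports spreading on its own, so the inhibited cells should still flatten to some extent.

Your inhibitor-only wells will reveal any effect on basal shape, the viability stain will identify rounding due to cell death, and blind scoring handles the subjectivity of calling a ruffle.

I am confident enough in both predictions to print the diagram as drafted. The model answer should say that LY294002 is expected to strongly reduce insulin-induced ruffling by inhibiting PI3K, with a fall in phospho-Akt. Go6983 is expected to reduce PMA-enhanced spreading towards the unstimulated level by inhibiting PKC, with a fall in phosphorylated PKC substrates.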